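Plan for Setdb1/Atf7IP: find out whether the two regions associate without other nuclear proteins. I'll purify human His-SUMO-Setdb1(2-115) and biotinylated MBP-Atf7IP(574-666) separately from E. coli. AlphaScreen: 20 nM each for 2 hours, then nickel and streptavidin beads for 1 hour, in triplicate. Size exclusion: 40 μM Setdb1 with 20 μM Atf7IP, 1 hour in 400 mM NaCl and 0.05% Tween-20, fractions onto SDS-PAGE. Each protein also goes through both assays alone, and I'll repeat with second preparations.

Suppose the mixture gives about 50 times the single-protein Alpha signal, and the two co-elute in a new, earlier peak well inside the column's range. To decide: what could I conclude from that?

The tags deserve a look, because both assays use the same fusions. SUMO can bind SUMO-interacting motifs, and Atf7IP has one, so single-protein controls would miss binding to the tag. However, that known motif lies near residue 970, well outside your fragment. Such contacts are also typically micromolar, a poor explanation for a strong signal at 20 nM. MBP and biotin have no expected affinity for the partner.

Nickel beads can bind exposed histidines, and bead surfaces amplify weak binding through avidity. Direct bridging by either protein would show in your single-protein wells, however, and size exclusion involves no Alpha beads.

Bacterial nucleic acid or aggregation could also bring the proteins together. Either would have to yield a discrete, mixture-dependent peak within the column's range, in 400 mM NaCl and Tween, from two preparations. That is unlikely. Tween micelles at this concentration are too scarce to carry most of the protein.

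You could conclude that Setdb1(2-115) and Atf7IP(574-666), as these fusions, associate directly without other nuclear proteins or mammalian modifications. Cleaving the tags would be a simple confirmation. Neither the 50-fold signal nor the 2:1 input gives you affinity or stoichiometry, which would need a titration and a mass measurement such as SEC-MALS.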